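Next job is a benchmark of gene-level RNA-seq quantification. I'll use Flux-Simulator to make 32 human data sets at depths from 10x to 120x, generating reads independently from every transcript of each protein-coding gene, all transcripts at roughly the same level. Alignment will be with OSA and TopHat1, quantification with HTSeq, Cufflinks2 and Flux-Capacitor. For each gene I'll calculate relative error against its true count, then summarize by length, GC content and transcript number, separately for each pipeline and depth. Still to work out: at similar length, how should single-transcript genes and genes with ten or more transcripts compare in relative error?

More isoforms might be expected to make a gene harder to quantify, but ambiguity between isoforms largely disappears when counts are summed by gene. Meanwhile, the simulation introduces another difference. With every transcript expressed equally, a gene with ten transcripts receives roughly ten times the reads of a single-transcript gene, somewhat less if its extra isoforms are short. Matching length does not remove this, and raising depth preserves the ratio.

Using the realized true count cancels sampling noise, and proportional read losses affect both groups alike. However, reads wrongly acquired from paralogues or overlapping genes scale with the donor's abundance. Fifty misplaced reads give a 25% error against 200 true reads but only 2.5% against 2,000. That difference can readily outweigh a modest penalty for isoform complexity.

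Genes with ten or more transcripts should therefore generally show lower relative error, with single-transcript genes having the heavier tail of large errors, although the gap will vary by pipeline. This would largely reflect the expression built into the simulation and would not show that complex genes are easier to measure. To isolate transcript number, compare genes at matched true count and length, or add simulations that fix each gene's total expression and divide it among its isoforms.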